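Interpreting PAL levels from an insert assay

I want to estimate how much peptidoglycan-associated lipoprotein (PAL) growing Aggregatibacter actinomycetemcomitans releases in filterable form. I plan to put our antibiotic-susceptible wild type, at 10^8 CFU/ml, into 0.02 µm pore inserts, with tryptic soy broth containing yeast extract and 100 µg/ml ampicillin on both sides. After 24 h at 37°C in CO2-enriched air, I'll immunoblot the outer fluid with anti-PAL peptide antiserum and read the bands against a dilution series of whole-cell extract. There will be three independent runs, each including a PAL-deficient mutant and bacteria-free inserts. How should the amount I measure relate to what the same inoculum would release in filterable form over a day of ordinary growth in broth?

At face value, a band present with the wild type and absent from both controls would measure the filterable PAL released during a day's growth.

That requires the cells to grow and remain largely intact, and your medium contains 100 µg/ml ampicillin, far above the inhibitory concentration for a susceptible strain. In rich broth, cells attempting to grow will suffer wall damage, and many will lyse over 24 hours. PAL is associated with that wall. The filter will retain large debris, but solubilised PAL and very small complexes can cross. Neither control reveals this, because both lack PAL regardless of lysis.

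Release per cell will probably be inflated, while the population will fail to expand as it normally would. The total could therefore be higher or lower than in ordinary growth, with no dependable correction factor.

Your measurement would reflect release from antibiotic-damaged cells and cannot give the estimate you want. Omit the ampicillin, follow viable counts, and blot the outer fluid for a small cytoplasmic protein to check for lysis.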